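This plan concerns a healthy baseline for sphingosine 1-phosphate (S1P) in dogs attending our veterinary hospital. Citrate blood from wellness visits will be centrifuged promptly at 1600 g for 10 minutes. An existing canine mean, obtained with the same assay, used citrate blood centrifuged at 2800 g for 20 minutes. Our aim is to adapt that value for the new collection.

No upward adjustment will be assumed for the gentler spin. In human citrate plasma, prolonged hard centrifugation can slightly increase S1P, possibly by squeezing erythrocytes. Evidence is inconsistent between laboratories, and dogs need separate verification.

Platelet counts on both preparations will come first, since moderate spins sometimes leave enough to inflate S1P. A somewhat lower baseline will be anticipated only after both prove platelet-poor. Each validation dog's blood will then be processed both ways, and the existing mean scaled by the geometric mean of the new-to-old ratios, with confidence limits.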